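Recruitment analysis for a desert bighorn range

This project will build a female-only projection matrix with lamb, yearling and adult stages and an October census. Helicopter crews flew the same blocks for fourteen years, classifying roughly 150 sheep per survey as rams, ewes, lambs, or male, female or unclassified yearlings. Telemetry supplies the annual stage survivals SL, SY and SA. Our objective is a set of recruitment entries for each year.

Crews may enter a variable, unknown portion of both yearling sexes as ewes, so lambs per recorded ewe would understate recruitment per adult. We will proceed as follows.

1. Because evidence for this error is largely indirect, we will compare recorded yearling females with 0.5 × previous lambs × SL. Frequent zeros or deficits will suggest misclassification. Balanced yearling sexes will not rule it out.

2. Every year's ratio will be R = lambs / (ewes + all three yearling categories), which is unaffected by confusion among those classes.

3. Recruitment entries will be 2 × 0.5 × R × SL for lambs, 0.5 × R × SY for yearlings and 0.5 × R × SA for adults, with R from the October ending the step. The first entry is essential. Surviving lambs become nonbreeding yearlings in the denominator, and doubling supplies their male counterparts.

4. We will test the code on a hypothetical census of 60 ewes, six yearlings per sex and 18 lambs. It must return 0.5 × 0.25 × 72 = 9 females.

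We assume equal encounters with male and female yearlings. Undetected lambs remain a limitation.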